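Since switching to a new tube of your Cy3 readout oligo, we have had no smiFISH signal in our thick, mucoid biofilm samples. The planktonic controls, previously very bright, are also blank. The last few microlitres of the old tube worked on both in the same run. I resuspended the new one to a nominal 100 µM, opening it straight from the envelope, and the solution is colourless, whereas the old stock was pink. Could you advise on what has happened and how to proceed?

The new tube almost certainly contains little or no Cy3 oligo, since a 100 µM solution should be distinctly pink. The dry pellet may have come loose in transit and escaped on opening, or we may have supplied an underfilled or unlabelled tube.

Check the cap for a pink speck, then vortex, spin and measure absorbance at 260 and 550 nm. At 100 µM, expect about 15 at 550 nm, normalised to a 1 cm path. Neither peak means the oligo is missing, while 260 alone means the dye is missing.

Unless you recover the pellet, send us the lot number and readings to arrange a replacement. Spin that tube before opening, resuspend in TE, and freeze aliquots in the dark. Your protocol needs no changes.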